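In cultured low-cytokeratin lung cancer cells spiked into blood and counted on a microwell chip, a cocktail of directly labelled cytokeratin antibodies misses about nine cells in ten, despite covering most isoforms. The cocktail carries the green dyes FITC and Alexa Fluor 488. It finds most cytokeratin-rich cells, so validating only on those hides the undercount.

Most of the loss arises at staining, probably because the signal is too dim to score. Indirect staining, with unlabelled versions of the same antibodies and a fluorescent secondary, raises detection to roughly half to three-quarters. Why the rest are missed is unknown. The indirect protocol also replaces the FITC and changes antibody concentration, so a brighter or more concentrated direct stain might work too.

For such cells, stain indirectly after immobilising, fixing and permeabilising them. Work at room temperature in PBS with 1% BSA and 0.05% Tween 20. Add 1:10 Fc receptor block to both antibody solutions.

1. Incubate for 30 minutes with unlabelled cytokeratin clones CK3-6H5, AE1 and AE3 at 5 µg/mL, then wash three times.
2. Incubate for 20 minutes with subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE clone 5B1 at 1:11 and DAPI at 0.5 µg/mL, then wash three times.
3. Count nucleated, cytokeratin-positive, CD45-negative cells.

The antibody against the leukocyte marker CD45 must not be mouse IgG1, or the secondary will bind it and make leukocytes look cytokeratin-positive. Clone 5B1 is IgG2a.

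Direct staining is adequate for the cytokeratin-rich lines SK-BR-3 and PC-9, where indirect staining brings no clear gain. Whether the undercount extends to patient samples, other dyes, slides or filters isn't established, so check wherever expression is low or unknown.

Prelabel your lowest-expressing relevant line and a cytokeratin-rich line with a fixable tracker dye in a spare channel. Mix known numbers of each separately with donor leukocytes, and stain matched aliquots directly and indirectly. Set thresholds using unspiked and no-primary controls. Count tracker-positive cells, then score the fraction called cytokeratin-positive. This separates lost cells from those present but missed by the stain.

If many tracker-positive cells are missing, improve recovery first. If even the cytokeratin-rich line scores poorly, troubleshoot staining and imaging. Otherwise, decide from the low-expressing line. If both stains score poorly, try adding a marker other than cytokeratin and retest. If both score similarly well, keep direct staining. If direct staining scores much lower, use indirect staining.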